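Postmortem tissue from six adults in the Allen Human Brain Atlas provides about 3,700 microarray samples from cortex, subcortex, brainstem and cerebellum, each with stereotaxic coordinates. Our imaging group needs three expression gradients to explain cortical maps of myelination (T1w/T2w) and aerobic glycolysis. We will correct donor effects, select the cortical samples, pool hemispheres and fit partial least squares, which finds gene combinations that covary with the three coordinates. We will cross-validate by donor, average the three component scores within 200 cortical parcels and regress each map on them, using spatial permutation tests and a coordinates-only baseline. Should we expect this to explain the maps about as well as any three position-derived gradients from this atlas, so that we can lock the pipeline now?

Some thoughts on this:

Donor differences are unlikely to distort these gradients much, since they are corrected and the cross-validation holds out whole brains. Pooling hemispheres is also reasonable because cortical expression is nearly symmetric, provided the lateral coordinate means distance from the midline. Smooth maps can correlate by chance, but the spatial permutations address that.

The restriction to cortical samples matters more. Partial least squares favours gene combinations that covary with position in the training set. Within cortex alone, the better it succeeds, the closer its three scores come to being linear combinations of the coordinates. Averaging within parcels pushes them closer still. In the limit, regression on the scores is simply the coordinates-only baseline. Yet myelination peaks in separated motor, auditory and visual territories, and aerobic glycolysis is high in both prefrontal and medial parietal cortex. No linear trend across space captures those patterns well. Three components will retain some biological departures from position, but the fitting does not reward them.

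Training on the whole brain changes what is learned. Position then distinguishes brainstem, subcortex, cerebellum and cortex, so the weights should reflect broad differences in cell composition, myelin and metabolism. Those genes also vary among cortical areas, and their scores there need not follow straight spatial axes. They could therefore carry information that the coordinates lack. The components might instead separate major structures while varying little within cortex, so an advantage is not guaranteed. However, regression is indifferent to a small score range as long as it exceeds the noise, which parcel averaging reduces.

The pipeline should not be locked yet. There is a substantial risk that cortex-only gradients will explain these maps less well than whole-brain gradients, although confidence in that ordering is only moderate. Fit the same model to all samples as well, average its cortical scores in the same 200 parcels, and compare both versions against the coordinate baseline on spatially held-out parcels before fixing the training set.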